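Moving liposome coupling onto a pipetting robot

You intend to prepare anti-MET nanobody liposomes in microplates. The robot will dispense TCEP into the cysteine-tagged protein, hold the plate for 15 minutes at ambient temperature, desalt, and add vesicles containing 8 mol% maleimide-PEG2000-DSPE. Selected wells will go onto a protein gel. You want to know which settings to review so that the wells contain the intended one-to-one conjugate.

Watch for a conjugate above the expected position. For a 15.6 kDa nanobody, this program can give a band at about 25 kDa, between the desired product at about 18.5 kDa and the dimer at about 30 kDa. Checking only for loss of free protein would miss it. Additional lipids on the reduced internal disulfide are the probable, though unproven, cause.

Correct the hold first. Program 5 minutes at room temperature with a 200-fold molar excess of TCEP, followed by desalting, and count pipetting delays toward each well's time. Alternatively, hold the plate on ice for 15 minutes. Both make the band fainter. Then supply vesicles with 4 mol% maleimide-PEG-DSPE and 4 mol% methoxy-PEG-DSPE, which appear to favor single attachment. Less maleimide than that lowers yield.

The improvement has no firm number attached and is known for only one nanobody. Include mildly and harshly reduced wells with a common liposome stock, and run them beside free protein. If the heavy share tracks reduction strength, save the gentlest program that still couples efficiently.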